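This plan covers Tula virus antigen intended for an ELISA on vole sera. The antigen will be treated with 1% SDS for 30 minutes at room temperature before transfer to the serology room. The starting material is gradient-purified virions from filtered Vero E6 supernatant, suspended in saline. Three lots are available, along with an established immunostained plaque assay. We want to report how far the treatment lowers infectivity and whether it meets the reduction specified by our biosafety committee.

Titrate treated and saline-treated portions of the actual antigen side by side, and calculate the log reduction in the usual way.

A suspension test misleads when it is used to clear infected cells. Hantavirus monolayers can stay infectious in unheated 1% SDS despite its effect on free particles, so cell lysates require validation on cells. Our material is filtered, purified virus. The suspension being tested is exactly what will be transferred, and there is no reason to change detergent or add a monolayer arm.

1. Split each lot into paired portions at the highest antigen concentration intended for use. Give one SDS at a final 1% and the other saline, for 30 minutes at room temperature.
2. Put both through two rounds of dilution and 100-kDa ultrafiltration and restore equal volumes, so that handling losses are not credited to SDS.
3. Process SDS buffer alone and add a small known amount of virus. Poor recovery or damaged assay cells indicates carryover, in which case improve the cleanup and repeat.
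4. Titrate by immunostained plaque assay. Derive the detection limit from the volume plated and the least diluted sample that can be read reliably.
5. Where plaques appear, report log10(control titre / treated titre). Where none appear, report a reduction of at least log10(control titre / detection limit).
6. Compare every lot with the committee's requirement. If the assay range is smaller than the required reduction, a negative is inconclusive and more volume must be tested. Different lower bounds do not show that lots differ in susceptibility.
7. Score any confirmatory outgrowth required by the committee as pass or fail, because survivors multiply in culture.

Infectious virus in any treated replicate blocks transfer. Otherwise, lots meeting the requirement will move once biosafety approval is given, with the conclusion recorded as applying to this cell-free preparation.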